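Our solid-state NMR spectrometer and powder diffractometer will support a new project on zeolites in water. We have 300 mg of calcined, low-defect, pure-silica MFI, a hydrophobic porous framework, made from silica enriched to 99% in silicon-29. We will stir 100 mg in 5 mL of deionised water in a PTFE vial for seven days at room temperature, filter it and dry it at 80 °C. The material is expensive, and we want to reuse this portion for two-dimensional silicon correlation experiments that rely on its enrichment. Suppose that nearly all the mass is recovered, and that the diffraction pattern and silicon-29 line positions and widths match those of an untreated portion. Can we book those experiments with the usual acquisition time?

An unchanged diffraction pattern and unchanged line positions would not prove that the enrichment survived, since silicon-28 could replace silicon-29 without altering the structure. That would matter, because correlation signals depend on neighbouring pairs and scale roughly with the square of the enrichment. But exchange needs a supply of ordinary silicon. The portion contains about 1.7 millimoles, PTFE supplies none, and even a generous milligram per litre of silica in the water amounts to five micrograms against 100 milligrams. Brief contact with a filter adds nothing appreciable. Bonds may open and close, and oxygen may exchange with the water, but the silicon has essentially only itself to exchange with.

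Dissolution could reduce the amount available or leave an amorphous deposit that diffraction barely sees. Taking the solubility of amorphous silica, about 120 milligrams per litre, as an upper estimate, 5 mL holds only 0.6 mg. Continued dissolution and redeposition is very slow in neutral water at room temperature, and the recovered mass and unchanged linewidths agree with there being little damage.

Relaxation is the other way I could get the same spectrum but need more time. In calcined siliceous zeolites, paramagnetic oxygen in the pores helps silicon-29 relax, so water displacing it could lengthen the required recycle delay without moving any peaks. However, low-defect silica MFI resists filling with liquid water until pressures approach a thousand atmospheres. Stirring at ambient pressure leaves only modest uptake, drying at 80 °C removes most of that, and air readily re-enters the open channels. For the same reason, retained water is unlikely to be disguising a significant loss of mass. I also see no source of paramagnetic metals, or of enough new silanols, to shorten the coherence lifetimes needed for the correlation transfer.

I am confident that this treatment leaves the enrichment, the quantity of framework and its relaxation behaviour effectively as they were. Yes, reuse the portion and book the two-dimensional experiments with the usual acquisition time.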